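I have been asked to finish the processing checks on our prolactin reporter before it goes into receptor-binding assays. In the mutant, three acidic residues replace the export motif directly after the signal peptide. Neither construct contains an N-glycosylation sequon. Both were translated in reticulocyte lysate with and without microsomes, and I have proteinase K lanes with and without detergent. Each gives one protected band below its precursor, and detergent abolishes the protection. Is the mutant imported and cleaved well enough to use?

Acidic residues in that position make me think about what follows them. When a sequon sits immediately downstream, they can leave it unused even though cleavage is normal. The mutant then runs 2–3 kDa below wild type, which can receive its glycan despite binding the export receptor next door. That outcome differs among proteins and labs, so anyone with such a construct should check it with asparagine-to-glutamine standards and Endo H.

Our reporter has no sequon, however, so neither version has an N-glycan to lose. There is no acceptor to mutate, and a digest would tell me nothing. I can read these lanes in the ordinary way.

The smaller product that appears with membranes is the cleaved protein. Its survival in proteinase K, unless detergent is present, places it inside the vesicles. I will quantify protected mature protein as a fraction of total product, correcting for any labeled methionines removed with the signal peptide. If the two constructs give similar fractions, I will pass them on for the binding assays.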